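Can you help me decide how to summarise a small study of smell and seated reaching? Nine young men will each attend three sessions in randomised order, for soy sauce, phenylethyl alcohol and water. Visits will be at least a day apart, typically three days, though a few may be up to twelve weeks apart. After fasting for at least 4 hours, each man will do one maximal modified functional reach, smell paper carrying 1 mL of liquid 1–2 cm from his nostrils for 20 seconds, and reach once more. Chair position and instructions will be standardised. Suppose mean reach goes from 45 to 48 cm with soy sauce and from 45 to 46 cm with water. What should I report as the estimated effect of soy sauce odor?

Let's put the two changes side by side. Reach rises by 3 cm with soy sauce and by 1 cm with water. The water session captures what we get from a second attempt, a short pause and sniffing damp paper, so we subtract that gain.

Now we ask whether earlier visits could contaminate later ones. A 20-second smell is very unlikely to affect reaching a day or more afterwards. Practice could last longer, and a twelve-week gap could allow flexibility to drift, but we take a fresh baseline at every visit and randomise the order. To erase our difference, session order would have to alter the within-visit gain by 2 cm in soy sauce's favour. Nine men may not be perfectly balanced, but that would take both a strong order effect and a marked imbalance. The matching 45 cm baselines give no hint of either.

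We should also consider that the men can tell soy sauce from water, and any noticeable smell might encourage effort. That bears on why reach changes, while leaving the comparison with water intact. The phenylethyl alcohol session will help show whether another odor does the same.

So we report an estimated 2 cm greater improvement in reach with soy sauce odor than with water, about 4% of baseline. We calculate each man's soy sauce change minus his water change, then give the mean of those nine differences with its 95% confidence interval, showing the raw 3 cm and 1 cm gains alongside.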